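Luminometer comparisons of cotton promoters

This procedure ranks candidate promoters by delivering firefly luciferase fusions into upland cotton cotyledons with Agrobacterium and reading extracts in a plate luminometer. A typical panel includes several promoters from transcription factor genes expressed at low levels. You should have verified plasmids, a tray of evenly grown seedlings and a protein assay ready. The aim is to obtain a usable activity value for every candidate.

1. Put the whole panel into LBA4404 when signal is limiting. In cotton cotyledons, expect roughly ten times the expression obtained with GV3101, the usual tobacco strain, and four times that with EHA105. Luciferase depends on DNA delivery just as GUS does, so poor delivery can make a working promoter read as blank. These ratios rest on limited GUS evidence, so check them with one of your own fusions.

2. Use EHA105 throughout instead if infection could obscure the stress regulation you want to measure. LBA4404 provokes more wound-responsive transcription, whichever reporter it carries.

3. Suspend the cells at OD600 0.8–1.0 in half-strength MS, pH 5.8, with 3% sucrose and 165 µM acetosyringone. Acetosyringone induces DNA transfer, but more is not necessarily better.

4. Degas briefly, add 0.01% Tween 20 and inoculate every seedling alike. Tween improves expression without appreciable extra wound response. Keep 0.03–0.05% Silwet L-77 for inadequate signal, because it raises both. These additive levels suit EHA105 and need confirming with LBA4404.

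5. Pilot a strong candidate and the weakest one at three, four and five days. Harvest the panel when the weak one stands furthest above background in healthy tissue, since it determines whether you can rank them all.

6. Read at least three seedlings per construct, because pieces of one cotyledon are only technical replicates. Use intron-containing luciferase to exclude bacterial expression. Divide light output by milligrams of protein, then subtract the value for a promoterless vector in the same strain.

7. Measure the wound marker GhWRKY40 against GhUBQ7 by qRT-PCR. Induction is 2^(−ΔΔCt), where ΔCt is marker Ct minus reference Ct, and ΔΔCt is inoculated ΔCt minus untreated ΔCt. If an important difference coincides with defense motifs such as W-boxes, repeat that comparison under gentler conditions, because infection may have created it.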